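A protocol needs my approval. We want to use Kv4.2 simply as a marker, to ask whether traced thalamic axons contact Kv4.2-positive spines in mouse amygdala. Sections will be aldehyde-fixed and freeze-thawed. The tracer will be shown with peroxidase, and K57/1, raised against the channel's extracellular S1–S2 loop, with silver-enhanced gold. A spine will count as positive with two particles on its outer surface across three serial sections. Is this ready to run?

I'm not worried about confusing the two labels, since diffuse peroxidase product looks quite different from discrete silver grains.

What stops me is that the definition of a positive specifies a side of the membrane, apparently taken from a diagram. Where a probe ought to bind and where its label appears in fixed tissue are separate pieces of information. When they conflict, a one-sided criterion rejects true positives, and does it so consistently that the data can look perfectly tidy.

Our criterion accepts only outer particles. If the gold is inside, well-labeled spines will be scored as negative, and we could conclude that thalamic axons mostly contact spines lacking Kv4.2.

And inside is where I should expect it. In aldehyde-fixed rodent amygdala, K57/1 gives specific labeling along the cytoplasmic side of extrasynaptic membranes, including those of spines. No one has established why. The evidence is only qualitative, but peroxidase and replica labeling show the same side, which rules out mere scatter of the grains.

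So it isn't ready. I'll keep the freeze-thaw step and ask for a pilot in which particles are tallied on both sides of cleanly cut membranes. It should include an antibody against the intracellular C-terminus, and identically processed Kv4.2 knockout sections. Real inner labeling should match the first and be missing from the second. If it passes, I'll rewrite the criterion to count particles lining the cytoplasmic side of the spine membrane, check the two-particle threshold against knockout background, and then approve the run.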